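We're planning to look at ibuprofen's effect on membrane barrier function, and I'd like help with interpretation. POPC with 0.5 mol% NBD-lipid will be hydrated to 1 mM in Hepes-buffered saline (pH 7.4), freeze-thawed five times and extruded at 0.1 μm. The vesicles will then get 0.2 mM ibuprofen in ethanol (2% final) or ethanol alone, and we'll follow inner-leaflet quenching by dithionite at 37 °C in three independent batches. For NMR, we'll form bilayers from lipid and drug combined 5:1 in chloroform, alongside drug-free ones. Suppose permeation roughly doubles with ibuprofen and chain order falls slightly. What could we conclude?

Your dithionite assay was developed on sealed phospholipid vesicles, and relies on slow reagent entry and a probe that stays in its leaflet. Extruded POPC fits well, and your vehicle control covers the ethanol. Faster probe flip-flop could mimic permeation, but a phospholipid such as NBD-PC normally takes hours to cross, so it would need a large acceleration to explain quenching over minutes.

Adding ibuprofen externally rather than premixing would matter if it stayed in the outer leaflet or precipitated. However, it is soluble at 0.2 mM and pH 7.4, and its neutral form crosses rapidly, so it should equilibrate well within the assay time. Loading will differ, though: much of the drug stays in water at 1 mM lipid, whereas a concentrated NMR sample holds more in the bilayer. That limits quantitative comparison without undermining either result.

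You could conclude that ibuprofen roughly doubles the dithionite permeability of POPC bilayers under these conditions, and slightly disorders their chains. Looser packing is a reasonable explanation, since small packing changes can appreciably affect ion passage, although these measurements don't prove that link. Report 5:1 as the nominal lipid-to-drug ratio, and keep the claim to this model membrane.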